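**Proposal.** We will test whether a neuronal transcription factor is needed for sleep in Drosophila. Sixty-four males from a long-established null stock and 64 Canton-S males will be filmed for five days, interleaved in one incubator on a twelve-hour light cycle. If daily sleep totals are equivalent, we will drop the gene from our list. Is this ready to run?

**Review.** Uneven light or temperature is the usual objection, but interleaving the flies answers it.

My concern is that the two groups have separate ancestries. Stocks kept apart accumulate differences that nobody selected or recorded, and a comparison measures all of them together. One mutant worm stock, for example, develops slowly on certain food because of a second mutation affecting copper import, which makes the intended gene look responsible.

Your null stock could have the opposite problem, with a variant that restores lost sleep. You would then discard a real sleep gene, and more flies would only make you more confident. I can only suspect this in your flies, but it happens in C. elegans. The stock-center ceh-17(np1) strain carries fln-2(ot611), and this or another variant keeps quiescence around the molt near normal. Outcrossing with genotyping uncovers the deficit, while the tendency to sleep longer after longer activity is impaired either way.

Please backcross the null into your control stock, following the allele by PCR, and record control, original and backcrossed flies together. Examine sleep bout length against preceding activity too, first establishing whether your control flies show such a relationship. A deficit confined to the backcrossed line would point to a modifier. Keep the gene on the list until that comparison is complete.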